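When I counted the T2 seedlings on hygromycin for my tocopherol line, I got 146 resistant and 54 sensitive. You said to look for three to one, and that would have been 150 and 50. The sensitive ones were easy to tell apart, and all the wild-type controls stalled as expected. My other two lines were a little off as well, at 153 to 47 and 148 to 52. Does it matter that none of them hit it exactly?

No, it doesn't matter. All three lines fit three to one very well. Each seed inherits the insert by chance, so with 200 seedlings, anything from about 138 to 162 resistant is ordinary variation. Your chi-square values are 0.43, 0.24 and 0.11, in the order you listed the lines, all far below the 3.84 needed to reject the ratio at the 5% level.

You can treat each line as having a single insertion locus, since two unlinked loci would give only 12 or 13 sensitive seedlings. One locus can still hold tandem copies, but there is no reason to repeat these counts.

The next job is finding homozygotes, which should make up a third of the resistant seedlings. Move about 12 healthy ones per line to soil, which gives you a 99% chance of including at least one. Let them self, harvest each plant separately, and sow 50 to 100 T3 seeds from each on hygromycin. Keep the families that are entirely resistant, as hemizygous parents will give three to one again.

It is also worth growing about 16 T2 plants per line without selection and using PCR to find those lacking the insert. These null siblings make the best controls for your tocopherol measurements, for which everything should be grown together without hygromycin.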